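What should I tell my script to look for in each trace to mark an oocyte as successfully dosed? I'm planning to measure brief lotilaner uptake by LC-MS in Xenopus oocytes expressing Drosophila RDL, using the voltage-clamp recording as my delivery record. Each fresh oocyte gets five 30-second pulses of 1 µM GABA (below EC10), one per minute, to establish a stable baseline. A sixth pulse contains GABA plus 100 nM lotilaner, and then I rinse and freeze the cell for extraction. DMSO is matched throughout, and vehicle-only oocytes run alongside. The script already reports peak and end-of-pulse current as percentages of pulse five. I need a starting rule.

Lotilaner is an RDL antagonist, so the tempting rule is a fall in current during pulse six, probably at its end, since the peak may precede drug binding. But would a correctly dosed oocyte have to show a fall under these conditions?

The exposure is only 30 seconds at 100 nM, with no preincubation. Lotilaner is very lipophilic and acts within the membrane-spanning part of the receptor, so inhibition may develop well after drug starts accumulating in the cell. Below EC10, few receptors are active, which would further slow any block that depends on activation. An allosteric ligand can also affect gating differently at low agonist occupancy, so even an early increase in current is possible. Inhibition at equilibrium does not establish the size or sign of this first response, and freezing immediately removes any chance of seeing a later one.

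Do the controls solve that? Five baseline pulses reveal drift, while matched DMSO and vehicle oocytes account for solvent effects and ordinary sixth-pulse variation. They make a change interpretable, but cannot make an unchanged trace mean failed delivery. Even accepting changes in either direction risks selecting the cells that took up most drug, biasing the very quantity being measured.

What can the trace establish, then? GABA and lotilaner arrive in the same solution, so a sixth GABA response shows that this solution reached the oocyte, provided the correct reservoir was selected. It cannot verify the lotilaner concentration, but how much reached the cell is what the LC-MS will measure.

Mark an oocyte as dosed when, after a stable baseline, switching to the drug line produces a current clearly above holding-current noise, say five standard deviations, with onset timing like that of pulse five and the clamp intact for the full 30 seconds. Keep the peak and end-of-pulse percentages as descriptive outputs, and accept the cell whether they fall, rise or stay near 100%.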